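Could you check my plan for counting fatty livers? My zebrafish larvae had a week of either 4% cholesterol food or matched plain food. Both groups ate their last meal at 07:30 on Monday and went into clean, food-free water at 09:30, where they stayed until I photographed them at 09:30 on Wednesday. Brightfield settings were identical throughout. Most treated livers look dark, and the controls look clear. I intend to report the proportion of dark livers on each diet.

A hasty count underestimates responders when larvae have eaten within the past day or so, because opacity takes about two days without food to become consistent. Yours went from Monday morning to Wednesday morning unfed, so that concern does not apply, and the clear controls argue against starvation alone as the cause.

Go ahead with the images you have. For each diet, divide the number of dark livers by the number scored, and support the calls with mean liver gray value divided by that of adjacent muscle. Report the result as fasting-associated steatosis after 48 hours.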